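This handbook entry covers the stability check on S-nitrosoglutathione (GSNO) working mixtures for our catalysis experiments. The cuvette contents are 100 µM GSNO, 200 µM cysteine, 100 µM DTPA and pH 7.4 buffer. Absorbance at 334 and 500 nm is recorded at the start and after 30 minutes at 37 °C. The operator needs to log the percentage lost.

1. Check the ingredients for selenite. Together with thiol, about 10 µM or more can generate absorbing products that make late readings understate GSNO loss. This mixture contains none, so the two readings are sufficient.
2. Calculate A = A334 − A500 at each time to remove baseline offset.
3. Log 100 × (A_start − A_end)/A_start, because the decrease here tracks loss of the nitrosothiol.
4. Expect only a minor decline, since DTPA suppresses catalysis by trace metals. If the loss is large, remake the solutions and repeat.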